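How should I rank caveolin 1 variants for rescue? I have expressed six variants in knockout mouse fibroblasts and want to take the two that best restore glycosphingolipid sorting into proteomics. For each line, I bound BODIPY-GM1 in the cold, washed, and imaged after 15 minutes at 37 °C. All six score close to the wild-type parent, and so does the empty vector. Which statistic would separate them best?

Best answer: No statistic can rank rescue until the empty vector differs from wild type. Caveolae bud slowly, and other routes probably account for most early entry, so even an inactive variant would pass your assay. The defect takes hours of surplus lipid to develop, and a longer chase after cold binding does not provide that surplus.

Leave 5 µM albumin-complexed BODIPY-GM1 on every line for 3 hours at 37 °C. Wash and chase for 1 hour without probe, adding 20 nM LysoTracker Deep Red near the end. Image live. For each cell, calculate F, the background-corrected BODIPY intensity inside the LysoTracker mask divided by the whole-cell intensity. Shift one channel by more than a punctum's width to estimate chance overlap.

Then rank by rescue = (F of empty vector − F of variant) / (F of empty vector − F of wild type), at comparable expression levels. Your existing images become the control for early trafficking.

Support for this effect is largely qualitative, and not every lab sees it. First confirm that empty vector raises F and that normal caveolin 1 lowers it again.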